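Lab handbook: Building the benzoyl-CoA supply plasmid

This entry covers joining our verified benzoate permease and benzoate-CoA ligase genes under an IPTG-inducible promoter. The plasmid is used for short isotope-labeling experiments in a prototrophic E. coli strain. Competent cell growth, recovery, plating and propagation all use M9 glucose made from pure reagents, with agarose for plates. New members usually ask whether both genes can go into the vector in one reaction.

They can. Such a pair may resist cloning when leaky expression acts on trace acids from ingredients like yeast extract, apparently trapping CoA unless a consuming enzyme is included. Our medium supplies no such substrate at any stage, so ordinary two-gene assembly is appropriate.

1. Amplify both genes and the vector with a proofreading polymerase, which limits point mutations.
2. Treat with DpnI and purify the fragments, so that template plasmids do not produce background colonies.
3. Join all the fragments in one reaction, and run a vector-only reaction to reveal empty backbone.
4. Transform, recover and select in the usual M9 glucose without IPTG. Allow about two days for colonies, because growth is slower on minimal medium.
5. Screen several colonies by PCR and sequence the positives, since a band of the right size can hide small errors.
6. Freeze a verified clone in the same medium with glycerol. Test uptake and thioester formation in a separate culture, so that the stock never meets benzoate.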